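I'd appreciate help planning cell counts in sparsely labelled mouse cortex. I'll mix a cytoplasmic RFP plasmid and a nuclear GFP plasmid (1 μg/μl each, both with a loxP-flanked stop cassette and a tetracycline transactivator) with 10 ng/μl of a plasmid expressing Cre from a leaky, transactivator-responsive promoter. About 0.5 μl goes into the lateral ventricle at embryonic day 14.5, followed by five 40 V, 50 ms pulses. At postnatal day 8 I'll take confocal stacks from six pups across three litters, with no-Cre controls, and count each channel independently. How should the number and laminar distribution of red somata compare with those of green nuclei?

Let's start with what co-electroporation relies on. It is established in embryonic cortex, where progenitors lining the ventricle take up many copies from a plasmid mixture and pass them to neurons born soon afterwards. We have that same tissue, with both reporters abundant and equally concentrated.

Could the two colours still end up in different cells? For that to matter, many cells would need to receive or recombine only one reporter. But our scarce ingredient is Cre, so a cell that receives it almost certainly has both. Once leaky Cre opens either stop cassette, the transactivator drives more Cre, which opens the remaining copies of both. Sparseness is therefore decided per cell, and by P8 there has been ample time for both colours to accumulate. We might also miss dim red somata more often than compact green nuclei, but this amplified expression should make that minor.

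So we expect nearly equal counts, with roughly nine in ten or more labelled cells carrying both colours. Their laminar distributions should match, mainly in layers 2/3, perhaps with some in layer 4. Totals will vary between pups, and no-Cre controls should be essentially blank. After counting independently, we can overlay the channels and report the double-positive fraction.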